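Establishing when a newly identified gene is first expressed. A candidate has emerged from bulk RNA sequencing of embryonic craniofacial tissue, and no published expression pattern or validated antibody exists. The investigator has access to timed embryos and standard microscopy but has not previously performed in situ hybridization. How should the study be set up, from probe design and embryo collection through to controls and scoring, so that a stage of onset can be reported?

Use HCR fluorescent in situ hybridization on a staged series of sections, since it needs only the transcript sequence and tolerates inexperience well. First narrow the window by RT-qPCR on dissected tissue, working backward from the stage that was sequenced.

- Order 20 to 30 split-initiator probe pairs against exons supported by the sequencing reads and shared between isoforms, avoiding repeats and paralogs. Put the candidate in 647 and a known regional marker in 546, using different amplifiers.
- Collect at half-day intervals across the window, including at least one earlier stage. For mouse, E8.5 to E12.5 is a reasonable default. Aim for four to six embryos per stage from at least two litters, staged by somite count or limb morphology.
- Using RNase-free solutions, dissect and freeze heads unfixed in OCT, then store at −80°C. Banking embryos allows all stages to be stained together. Cut serial 12 to 20 µm cryosections and fix on the slide for 15 minutes in cold 4% paraformaldehyde. Fixed whole mounts can miss weak expression in facial mesenchyme and make onset look late.
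- Follow the supplier's protocol, typically hybridizing overnight at 37°C with 4 to 16 nM probe and amplifying overnight at room temperature with 60 nM of each hairpin, snap-cooled separately. Sections can be imaged on a widefield microscope. Cleared whole mounts are useful for surveying the overall pattern if a confocal is available.
- Practice first on the sequenced stage. Include that positive tissue and stage-matched no-probe controls in every run, and confirm specificity with two nonoverlapping probe sets. Blood cells often mimic signal but glow in several channels.
- Score coded images taken at identical settings. Define positive beforehand, for example as signal exceeding the control mean by three standard deviations in the same region on adjacent sections. Count a negative only on sections where the reference marker worked, since signal elsewhere in a whole mount cannot validate a blank face.

Report the preparation used and positive embryos out of the total at each stage, giving onset as the first detectable expression between the last negative and first consistently positive stages. If the transcript is short or too faint, try RNAscope or BaseScope. With only brightfield microscopy, use chromogenic RNAscope or digoxigenin riboprobes.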